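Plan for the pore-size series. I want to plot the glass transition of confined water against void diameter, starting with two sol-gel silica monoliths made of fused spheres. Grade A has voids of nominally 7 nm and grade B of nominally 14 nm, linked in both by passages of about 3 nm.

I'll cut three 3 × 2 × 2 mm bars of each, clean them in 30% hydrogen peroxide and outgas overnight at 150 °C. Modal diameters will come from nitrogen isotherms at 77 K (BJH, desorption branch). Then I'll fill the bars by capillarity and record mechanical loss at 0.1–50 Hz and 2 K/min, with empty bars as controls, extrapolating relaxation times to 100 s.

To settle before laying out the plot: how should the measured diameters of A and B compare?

The nominal sizes suggest a ratio of two, but that requires the measurement to respond to void diameter in both grades. BJH converts the pressure at which nitrogen leaves into a diameter, assuming that each pore is a cylinder with free access to the vapour. These voids instead empty through passages of about 3 nm.

On desorption, a void stays full while its passages remain filled. Ordinarily that pore blocking would make the result report the passage size. With passages this narrow, below roughly 5 nm, the nitrogen in the voids reaches its stability limit first and cavitates, at a relative pressure of roughly 0.42–0.50 at 77 K. That pressure is set mainly by the liquid and depends only weakly on void size. BJH translates the resulting step into a sharp peak near 4 nm.

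Using the same method for both grades does not cancel this error. A common proportional bias would preserve their ratio, whereas cavitation removes almost all information about it. To preserve the contrast, most voids would need much wider routes to the outside, contrary to the stated structure. Closed voids are a minor concern by comparison, since they admit neither nitrogen nor water and contribute to neither axis.

The measured modal diameters of A and B should therefore be nearly identical, at roughly 3.5–4 nm, with both isotherms showing an abrupt desorption drop at nearly the same pressure. Any difference in glass transition would plot as an almost vertical pair of points. The horizontal axis should instead come from the adsorption branch of the same isotherms, preferably using an NLDFT adsorption model for spherical silica pores, since BJH also underestimates sizes on that branch. B should then fill at a distinctly higher pressure than A and give roughly twice the diameter, if the nominal values are right.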